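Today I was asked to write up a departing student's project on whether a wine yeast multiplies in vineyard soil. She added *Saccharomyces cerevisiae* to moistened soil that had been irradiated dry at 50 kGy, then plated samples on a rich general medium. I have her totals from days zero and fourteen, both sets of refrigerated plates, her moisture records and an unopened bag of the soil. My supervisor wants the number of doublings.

Before calculating anything, I need to know whose colonies these are. I am tempted to trust 50 kGy, but dry soil can shelter resistant organisms through such a dose. Two moist weeks would give them time to multiply, and her medium would grow bacteria as well as yeast. For now, her totals only set a ceiling on recoverable yeast.

The saved plates come first. I will sort the colonies from both dates by type, count each type and run strain-specific PCR on representatives. Net doublings are then log2(fN/N0), with f the confirmed share of the final total N, and N0 the confirmed starting count. Both counts must be per gram of dry soil.

Meanwhile, I will incubate replicate portions from the unopened bag without yeast, at her moisture and temperature. I will plate them through day fourteen, watch the plates for at least a week and note the detection limit. Little is known about how much survivors usually distort counts, so her numbers may be fine. Blank controls and confirmed colonies would let them stand. If survivors emerge, I will mention possible competition and recommend repeating the work in autoclaved, retested soil.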